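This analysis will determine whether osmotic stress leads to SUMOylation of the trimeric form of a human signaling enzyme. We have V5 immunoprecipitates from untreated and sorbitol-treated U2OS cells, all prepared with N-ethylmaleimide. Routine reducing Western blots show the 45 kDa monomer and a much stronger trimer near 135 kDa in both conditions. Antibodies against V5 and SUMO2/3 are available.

**Primary readout.** We will score SUMO on subunits released from the trimer. An assembly that withstands SDS may shield SUMO from antibodies despite a clear V5 signal, so probing it intact could miss a stress response entirely. Support for this effect is limited, and we will test it directly.

**Preparation.** Each immunoprecipitate will be divided equally. One share will receive routine preparation. The rest will be held in reducing 2× SDS loading buffer at 95°C for exploratory times of 5, 15, 30 and 60 minutes. We will adopt the earliest time at which almost all trimer has gone and monomer has risen. Fragmentation or aggregation will prompt longer, cooler incubations.

**Interpretation.** Routine and dissociated samples will share a gel. A band near 60–65 kDa that reacts with both antibodies, emerges with dissociation and is sensitive to SUMO protease will support modification of the trimer. We will compare this band between treatments without estimating the fraction of subunits modified. Negative lanes will be interpreted only if conversion succeeded and a SUMO-positive control is visible.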